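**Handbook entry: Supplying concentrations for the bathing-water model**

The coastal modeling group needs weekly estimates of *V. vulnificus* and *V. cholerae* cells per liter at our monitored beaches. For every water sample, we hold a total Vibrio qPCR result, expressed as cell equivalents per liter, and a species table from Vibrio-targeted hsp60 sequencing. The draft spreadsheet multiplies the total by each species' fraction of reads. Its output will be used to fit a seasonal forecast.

Correct the fractions before multiplying, or the forecast will probably inherit inflated concentrations. Both species tend to be overrepresented, roughly twofold at around a fifth of reads. Their hsp60 copies on both chromosomes may contribute, as may primer affinity.

1. Confirm that the table excludes other genera and combines both copies, so each fraction represents one Vibrio species.
2. Extract and sequence counted-cell mixtures of our main species, both even and uneven. Inflation varies with community makeup, so a flat halving could distort seasonal trends.
3. Derive efficiencies from the even mixture as e = read share / cell share, which captures the whole workflow.
4. Compute p_i = (r_i/e_i) / Σ(r_j/e_j) from the beach read fractions r, varying e for uncalibrated species because they affect the denominator.
5. Test the correction on the uneven mixtures. The expected bias is sparsely documented, and ours could even run the other way.
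6. Multiply p_i by the qPCR total and send intervals, so the model carries the uncertainty.

Flag any uncorrected concentrations already sent as probably too high.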